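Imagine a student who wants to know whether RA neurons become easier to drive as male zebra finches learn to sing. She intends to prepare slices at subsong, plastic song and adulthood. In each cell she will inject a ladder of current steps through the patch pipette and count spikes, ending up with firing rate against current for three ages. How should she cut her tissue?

The standard choice is a straight parasagittal slice, whose weakness is that it may give smaller maximal HVC-evoked currents than one tilted by 26°. If she were measuring the total strength or number of HVC inputs, she would first compare the two cuts in birds of one age. But look at where her stimulus comes from. It goes through the pipette, directly into the cell, so she has no need to recruit the HVC tract. She should cut straight parasagittal slices at all three ages and run her current steps.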